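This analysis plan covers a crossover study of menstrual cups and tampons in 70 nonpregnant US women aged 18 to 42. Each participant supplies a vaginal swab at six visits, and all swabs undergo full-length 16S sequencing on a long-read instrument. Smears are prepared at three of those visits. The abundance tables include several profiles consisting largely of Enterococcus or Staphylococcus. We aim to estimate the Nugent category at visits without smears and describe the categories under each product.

A quick conversion of reads into morphotype points would label the Enterococcus and Staphylococcus visits intermediate, and could suggest a shift in Nugent category that microscopy would not show. Absent lactobacilli earn four points and cocci none, yet these communities most often receive 0–3. We will therefore predict from paired smear results within each subtype.

1. We will match taxon names to VALENCIA and use its fixed centroids, since clusters built from our own data would depend on the samples included.

2. For sample proportions p and centroid proportions q, we will compute θ = Σpq / (Σp² + Σq² − Σpq) and select the highest. Low similarities and near ties will be inspected. If centroids cannot be used, grouping by dominant taxon will be provisional.

3. We will retain five IV-C subtypes: C0 (mixed, with some Prevotella), C1 (Streptococcus), C2 (Enterococcus), C3 (Bifidobacterium) and C4 (Staphylococcus). Pooling them would hide the low-scoring subtypes among mixed results.

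4. Our starting prediction for C2 and C4 will be 0–3, with higher individual scores possible. Lactobacillus-dominated communities will be predicted low, and those rich in Gardnerella or BVAB1 high. Other subtypes will depend on our paired visits.

5. Readers blinded to sequencing and product will score the smears. We will tabulate categories by subtype, reporting both women and samples, and revise predictions where enough women support a change. Discordant slides will have rods and cocci recorded separately before any error is alleged.

6. We will use boundaries of 0–3, 4–6 and 7–10, checking whether comparison publications instead use 4–7 and 8–10.

7. Vaginal pH will serve only as supporting evidence, since C2 and C4 commonly fall on either side of 4.5.

The C2 and C4 expectations rest on sparse observations, and their cause is untested. We will report likeliest categories without claiming precise probabilities or inferring vaginal health.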